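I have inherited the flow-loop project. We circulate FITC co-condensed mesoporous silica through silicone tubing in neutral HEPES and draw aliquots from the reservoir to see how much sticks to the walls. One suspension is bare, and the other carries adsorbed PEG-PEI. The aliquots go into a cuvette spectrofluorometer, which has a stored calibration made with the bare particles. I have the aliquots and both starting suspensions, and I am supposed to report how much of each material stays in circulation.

Can that stored calibration serve both suspensions? Only if a microgram of each gives the same light, and PEG-PEI can make these particles roughly 5 to 20 times dimmer in neutral buffer. I would report most of the coated material as stuck to the tubing even if none had left the liquid. Positive charge might suggest a higher local pH and brighter fluorescein, but surface charge does not describe the embedded dye's surroundings.

The size of the drop rests on little evidence, so I need my own value.

1. I will take a bare control through the coating incubation and washes without polymer, alongside a freshly coated portion, and save the supernatants to look for lost dye.
2. I will read both at equal silica concentration, with slits and detector gain fixed so that both are in range. Relative brightness is R = (coated − blank)/(bare − blank).
3. I will dilute each starting suspension in loop buffer to make two separate standard series.
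4. I will bring aliquots, standards, blanks and the brightness pair to 1 M NaOH and rock them overnight. This is the essential treatment, because it dissolves the silica and puts all the dye in the same alkaline environment.
5. I will read at about 490 nm excitation and 520 nm emission, then calculate concentration as (signal − blank)/slope, using the slope for that formulation.
6. I will recalculate R after digestion. Movement towards 1 implicates the dye's environment, while a persistent gap suggests dye loss.

Dividing each concentration by its starting value gives the fraction still circulating. Since the digest counts free dye too, I will also spin down a spare undigested aliquot and check its supernatant before attributing a small residual signal to particles.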